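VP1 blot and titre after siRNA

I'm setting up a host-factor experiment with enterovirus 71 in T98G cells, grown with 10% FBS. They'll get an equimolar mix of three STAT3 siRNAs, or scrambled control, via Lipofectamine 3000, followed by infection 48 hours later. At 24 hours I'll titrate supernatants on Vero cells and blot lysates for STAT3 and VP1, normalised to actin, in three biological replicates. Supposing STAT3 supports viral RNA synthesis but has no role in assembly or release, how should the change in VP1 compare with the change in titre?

Both of your readouts sit downstream of RNA synthesis. Fewer positive strands mean fewer templates for making VP1 and fewer genomes to package. If assembly and release keep the same efficiency, the reduction should carry through to the supernatant.

One thing that could distort this is that STAT3 supports growth and survival in glioblastoma cells, and the transfection lipid adds some stress. Actin normalisation corrects VP1 for cell number, whereas titre per millilitre has no such correction, so cell loss would make titre fall further. However, you would need to lose about half the cells relative to scrambled control to open even a twofold gap. With a transient knockdown in 10% serum, a modest growth difference is more likely, and a cell count at infection will show its size.

The lipid and RNA duplexes could also stimulate innate responses or alter virus uptake. Your scrambled control shares that exposure, pooling dilutes each sequence's off-target effects, and infection comes two days later. Any remaining effect would tend to move both readouts together. Serum is likewise matched, and reagent carried onto the Vero cells is diluted far too much at the endpoint to matter.

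Finally, removing the medium and washing can discard rounded, infected cells. If the controls have more cytopathic effect, you would lose more of their VP1 and understate the difference on the blot. That needs substantial detachment by 24 hours, which you would see and could handle by pelleting the floating cells into the lysate.

You should expect VP1 and titre to fall together, by broadly similar factors. As a rough illustration, VP1 at a third of control would go with a titre about half a log lower. Blots and titrations are too coarse to match exactly, so a modest mismatch would not imply a role in assembly or release.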